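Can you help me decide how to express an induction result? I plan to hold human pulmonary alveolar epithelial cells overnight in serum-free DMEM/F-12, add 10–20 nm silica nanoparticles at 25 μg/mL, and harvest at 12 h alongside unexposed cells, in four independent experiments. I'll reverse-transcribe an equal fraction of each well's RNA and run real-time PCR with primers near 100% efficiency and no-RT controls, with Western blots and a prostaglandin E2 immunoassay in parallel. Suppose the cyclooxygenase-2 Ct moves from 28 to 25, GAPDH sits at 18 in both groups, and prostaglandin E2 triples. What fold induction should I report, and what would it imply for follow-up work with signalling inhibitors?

Report an approximately eightfold induction of cyclooxygenase-2 mRNA at 12 h, normalised to GAPDH and relative to unexposed cells. Report the threefold rise in prostaglandin E2 separately.

The ΔCt falls from 10 to 7, giving a ΔΔCt of −3, and with near-perfect efficiency, three cycles represent an eightfold change. Calculate ΔΔCt for each of the four experiments, do the statistics on that scale, and convert the mean and confidence limits to fold changes.

Using an equal fraction of each well's RNA means that cell loss or poorer recovery after silica exposure could alter the input. However, GAPDH stays at 18, which indicates comparable input, and normalisation would correct for a general loss anyway. The smaller prostaglandin response is also unsurprising, since output depends on translation, arachidonic acid supply and downstream synthases. The Western blots will show how far the protein follows the transcript.

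This gives you a useful window for inhibitor work. Keep the same dose and harvest time, pretreat with each inhibitor, and include vehicle and inhibitor-only wells at concentrations that preserve viability. With GAPDH and basal expression unchanged, a treated Ct of 26 would mean fourfold induction, 27 would mean twofold, and 28 would mean complete suppression. An inhibitor that lowers both the transcript and prostaglandin E2 would implicate its target pathway in the induction, whereas one that lowers only prostaglandin E2 would point to a later step.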